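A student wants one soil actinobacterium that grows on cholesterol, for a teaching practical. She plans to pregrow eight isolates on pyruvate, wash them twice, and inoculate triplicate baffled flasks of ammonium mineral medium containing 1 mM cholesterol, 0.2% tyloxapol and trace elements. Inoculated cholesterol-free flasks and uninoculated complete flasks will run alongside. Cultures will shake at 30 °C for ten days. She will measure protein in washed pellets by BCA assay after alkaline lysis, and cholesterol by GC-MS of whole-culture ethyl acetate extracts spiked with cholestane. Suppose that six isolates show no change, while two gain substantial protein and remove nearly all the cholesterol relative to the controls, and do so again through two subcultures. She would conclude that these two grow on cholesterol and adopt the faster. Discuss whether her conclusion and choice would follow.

We have two signals to explain, so let's see whether either could appear without growth on cholesterol. The BCA assay responds to copper reduction, mostly by protein, whatever carbon source built that protein. Tyloxapol at 0.2% supplies about 2 grams per litre, against roughly 0.4 grams of cholesterol, so a detergent eater could produce plenty of biomass. However, it should also grow in the cholesterol-free flasks, and the gain is measured against those. The same comparison covers leftover pyruvate and stored reserves, which could hardly last through two subcultures anyway.

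Could undissolved cholesterol spin down with the cells and distort the colour? Some lipids interfere with BCA, but the pellets are washed, and the six negative isolates sat in the same medium without gaining signal. The positive flasks also contain the least remaining cholesterol, which is the wrong direction for that artefact.

GC-MS tells us how much intact cholesterol we can extract. Actinobacteria have greasy surfaces that could pull it out of solution, but whole-culture extraction includes the cells, and cholestane tracks handling losses. Uninoculated flasks account for spontaneous oxidation and sticking to glass. A more serious possibility is cholesterol oxidase, which could erase the peak by making cholestenone without providing any carbon for growth. In that case, though, we would expect disappearance with little extra protein. To explain both signals otherwise, we would need cholesterol to be transformed while also unlocking growth on tyloxapol, a fairly resistant polymer. That is much less plausible than sterol catabolism, which is common among these bacteria. She has not shown complete breakdown of the rings, but her claim does not require it.

The risk of a false positive looks low, and I am confident that repeated, cholesterol-dependent protein gain alongside cholesterol removal supports her conclusion. Either isolate would meet her aim, and the faster one under these conditions is a sensible choice for a teaching timetable. She should go ahead as planned.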